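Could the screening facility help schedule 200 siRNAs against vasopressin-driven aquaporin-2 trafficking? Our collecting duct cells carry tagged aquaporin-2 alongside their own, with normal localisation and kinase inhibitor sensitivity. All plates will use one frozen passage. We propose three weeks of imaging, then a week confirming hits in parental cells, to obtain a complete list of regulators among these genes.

Reply: Drift between passages would ordinarily worry us, but your single stock deals with it.

The timetable relies on a surrogate outside its tested range, and revisits only positives. Anything such a surrogate overlooks stays lost, because follow-up never sees it. If your tag follows drugs but not depletion, the list will be incomplete.

This is only a suspicion for aquaporin-2. It comes from adipocytes, where tagged GLUT4 with near-native expression, localisation and inhibitor sensitivity can largely miss knockdown effects on endogenous GLUT4, through an unknown cause.

Please book a pilot first. Knock down about ten known regulators equally in tagged and parental cells. Compare your imaging readout with native surface aquaporin-2 in the parental cells, using biotinylation, and measure a second endogenous cargo, such as transferrin receptor, in both. Proceed if responses agree with a slope near one, within replicate noise. If only the control cargo agrees, move the screen to parental cells. Reserve time at the end to retest important negatives there too.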